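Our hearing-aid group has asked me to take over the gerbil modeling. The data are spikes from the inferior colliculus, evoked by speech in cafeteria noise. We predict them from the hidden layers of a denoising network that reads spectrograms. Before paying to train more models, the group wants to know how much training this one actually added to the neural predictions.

I should use freshly initialized copies of the denoiser as my reference, with default settings, several seeds, unchanged preprocessing and no trained normalization statistics. Subtracting their mean score from the trained score gives the benefit.

Scrambling the learned weights could wipe out acoustic information that fresh weights preserve, so I might oversell training. That effect has little direct testing, but scoring both versions would reveal it in our gerbils.

Before trusting the reference, I will fit its input spectrogram with the same regression and lags. Its early layers should come close to that score.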